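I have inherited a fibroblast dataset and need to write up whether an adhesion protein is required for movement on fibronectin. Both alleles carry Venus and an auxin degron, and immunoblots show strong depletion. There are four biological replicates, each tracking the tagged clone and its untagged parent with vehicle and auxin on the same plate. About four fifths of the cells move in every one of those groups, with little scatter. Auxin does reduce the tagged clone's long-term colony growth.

An induced-versus-vehicle difference measures only the function that the tagged protein still had before induction. A fluorescent fusion can lose enough activity to make the vehicle group a knockdown already, and a demanding assay then shows no further drop. The colony result would not settle that question, since different phenotypes can need different amounts of activity.

The warning sign would be a vehicle-treated clone moving much less than its parent. Mine moves just as often, on the same fibronectin and in the same experiments. With V as the tagged vehicle value and P as the untreated parent's, the tagging cost, 1 − V/P, is about zero. Auxin does nothing to the parent either. There is no depressed baseline concealing an effect, so I have no reason to rebuild with a smaller tag.

I will do the ordinary analysis, calculating 1 − I/V for each replicate, where I is the tagged auxin value, and giving the mean and confidence interval. The write-up will say that strong depletion does not detectably change the fraction moving on fibronectin, and it will report the colony phenotype separately.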